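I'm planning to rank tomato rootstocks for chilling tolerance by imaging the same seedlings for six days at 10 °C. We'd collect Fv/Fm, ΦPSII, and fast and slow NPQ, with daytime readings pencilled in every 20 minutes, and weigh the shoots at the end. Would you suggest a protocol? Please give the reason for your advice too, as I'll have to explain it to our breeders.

I would start hourly and test whether the seedlings tolerate that. In chilled Arabidopsis, saturating-pulse measurements at shorter intervals are reported to cause substantial inhibition. If tomato responds similarly, your ranking could mix tolerance of cold with tolerance of being measured.

Tell the breeders that this reason rests on a preliminary observation. The cause is unknown, though the pulses and the accompanying darkness are both candidates. Its exact size and the frequency at which it starts are unsettled, and whether tomato shares it is open.

1. Divide each rootstock into matched monitored and spared sets. Give both the same cold and light, but keep daytime pulses and dark periods off the spared set. Run them simultaneously, as ΦPSII and Fv/Fm vary between runs even in the same chamber. This comparison matters most, since hourly readings aren't guaranteed harmless either.
2. If the experiment uses brighter light than the nursery, increase it in stages. The Arabidopsis protocol then allows 24 hours at 21 °C to acclimate. Record a warm baseline day before cooling.
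3. Take Fo and Fm from both sets daily before dawn. Fv/Fm is (Fm − Fo)/Fm.
4. Read F′ and Fm′ in the monitored set each daylight hour. ΦPSII is (Fm′ − F′)/Fm′, and NPQ is Fm/Fm′ − 1.
5. Follow each reading with two dark minutes and a second pulse for Fm″. The fast component is Fm/Fm′ − Fm/Fm″, and the slow one is Fm/Fm″ − 1. In Arabidopsis, two minutes reportedly permits most fast relaxation, while longer darkness is reported to provoke stress responses.
6. Compare the sets within each rootstock for predawn Fv/Fm, final ΦPSII and shoot weight.

If monitoring carries a penalty, try a longer interval and test again. Book the first run as hourly, and adopt 20 minutes only after that schedule shows no penalty in your tomatoes.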